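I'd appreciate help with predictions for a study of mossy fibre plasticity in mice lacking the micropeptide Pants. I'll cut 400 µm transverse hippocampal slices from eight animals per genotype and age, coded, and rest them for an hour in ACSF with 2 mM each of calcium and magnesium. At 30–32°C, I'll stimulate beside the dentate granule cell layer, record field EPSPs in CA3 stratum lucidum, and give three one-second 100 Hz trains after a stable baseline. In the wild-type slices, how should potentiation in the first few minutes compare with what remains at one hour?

I'll picture what a mossy fibre bouton goes through. It is cut and briefly stressed, then has an hour to restore its ion gradients and energy supply. At 30–32°C in 2 mM calcium and magnesium, it settles at a low release probability, leaving plenty of room to strengthen. I wonder whether its axon survives slicing, but 400 µm transverse slices preserve a useful share of the pathway, and a stable baseline argues against rundown large enough to distort the hour.

Then come three hundred impulses. Calcium floods the terminal, the supply of readily releasable vesicles grows, and release is greatly enhanced for the next few minutes. That post-tetanic potentiation fades, while calcium-stimulated cAMP and PKA signalling leave a smaller, lasting increase. The bouton should still be healthy and expressing that change an hour later.

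My other concern is whether I'm listening to that bouton alone, since dentate stimulation can recruit CA3 recurrent collaterals. These would dilute the early peak and could add NMDA-dependent potentiation, but they would have to dominate the response to erase the contrast, which is unlikely with good placement in stratum lucidum. Strong frequency facilitation and suppression by DCG-IV at the end would confirm the input.

I expect wild-type potentiation to be much larger in the first few minutes than at one hour. As rough estimates, the field EPSP should peak at 250–600% of baseline, fall steeply over five to fifteen minutes, and settle at around 120–180%. I would analyse the early peak separately and measure LTP at 50–60 minutes.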